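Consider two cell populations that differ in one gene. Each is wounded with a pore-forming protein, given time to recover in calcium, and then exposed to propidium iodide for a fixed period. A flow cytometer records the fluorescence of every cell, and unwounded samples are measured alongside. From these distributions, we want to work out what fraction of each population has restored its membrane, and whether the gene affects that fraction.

Fluorescence equals background plus dye admitted. Before saturation, uptake grows with remaining permeability, so sealed cells match unwounded cells, while nearly sealed cells sit slightly higher, often beneath the valley. The boundary for complete repair therefore belongs at the unwounded live peak's upper edge, conventionally its 99th percentile. Count everything beyond it as incompletely resealed.

Remaining permeability also depends on damage and time: given light wounds and five minutes, slow cells may finish too. Hence compare genotypes after 1–2 minutes across several doses. Support for this is mixed, so test both boundaries on your data.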